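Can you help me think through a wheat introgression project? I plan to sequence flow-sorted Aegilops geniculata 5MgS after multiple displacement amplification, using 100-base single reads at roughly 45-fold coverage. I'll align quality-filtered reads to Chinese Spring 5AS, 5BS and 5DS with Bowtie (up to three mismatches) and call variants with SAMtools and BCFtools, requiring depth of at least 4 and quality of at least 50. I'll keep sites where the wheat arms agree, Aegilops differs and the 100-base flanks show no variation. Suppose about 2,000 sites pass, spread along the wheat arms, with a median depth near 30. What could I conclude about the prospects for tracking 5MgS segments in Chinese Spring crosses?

Let's ask what this pipeline assumes. It was built for fairly evenly sampled DNA aligned to a close, mostly unique reference, whereas we have amplified DNA from a relative of a repetitive hexaploid.

Could errors supply our SNPs? Multiple displacement amplification gives uneven coverage and chimeras, but its polymerase proofreads and we start from many sorted chromosomes. A false base would have to dominate about 30 reads at a typical site, which random amplification or sequencing errors will rarely achieve. Calls near depth 4 deserve less trust, but they are a minority.

Then we consider alignment. Allowing three mismatches loses divergent reads, which mainly costs us candidates. Misplaced paralogues are more serious because depth does not expose them, but requiring agreement among all three wheat arms and invariant flanks favours conserved, comparable sequence. Some sites will still have copies elsewhere in wheat, so we should screen against the whole genome. It is unlikely that most will fail, and even losing half would leave 1,000, far more than we need.

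We could conclude that the prospects are good. We have a dense set of mostly real candidate markers, with Chinese Spring itself as the reference. We should convert a few dozen well-spaced sites and test them on unamplified DNA from both parents and a known carrier, including a heterozygote, since wheat homoeologues dilute the alien signal. Those that pass should track 5MgS segments, with their order provisional because it comes from wheat.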